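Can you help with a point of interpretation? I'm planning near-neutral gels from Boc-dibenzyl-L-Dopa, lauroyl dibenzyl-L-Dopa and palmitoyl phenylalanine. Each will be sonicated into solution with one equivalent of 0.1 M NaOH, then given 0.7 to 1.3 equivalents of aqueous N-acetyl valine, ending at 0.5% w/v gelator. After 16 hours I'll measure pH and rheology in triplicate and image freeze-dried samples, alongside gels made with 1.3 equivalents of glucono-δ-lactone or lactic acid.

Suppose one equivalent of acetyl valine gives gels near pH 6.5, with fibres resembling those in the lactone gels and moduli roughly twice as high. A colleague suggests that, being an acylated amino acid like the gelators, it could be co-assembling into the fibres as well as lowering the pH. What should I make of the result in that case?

An acetyl valine molecule, with a pKa of roughly 3.7, enters a solution of gelator carboxylates whose aggregation raises their apparent pKa considerably. It gives up its proton as fast as mixing allows. At pH 6.5, only about one molecule in 600 remains neutral, so it spends the 16 hours as a small, hydrated anion at roughly 10 mM.

Joining a fibre would mean shedding water and approaching a probably negative surface, without the long chain or aromatic rings that drive the gelators together. Its amide offers little advantage over hydrogen bonding to water. Trace adsorption is possible, but enough incorporation to double the modulus is unlikely. Freeze-drying will deposit its salt on the fibres, which would not demonstrate co-assembly.

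The gelator's experience differs more between treatments. Acetyl valine protonates it immediately, whereas the lactone acts over hours and, at 1.3 equivalents, probably reaches a lower pH. Such differences in nucleation, charge and junction formation can readily change stiffness twofold.

The result is best read as acetyl valine acting as a proton donor, giving a stiffer network of essentially the same fibres. Comparison with lactic acid at matched final pH would test that, and quantitative solution NMR of the intact gel should show nearly all the acetyl valine remaining mobile.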